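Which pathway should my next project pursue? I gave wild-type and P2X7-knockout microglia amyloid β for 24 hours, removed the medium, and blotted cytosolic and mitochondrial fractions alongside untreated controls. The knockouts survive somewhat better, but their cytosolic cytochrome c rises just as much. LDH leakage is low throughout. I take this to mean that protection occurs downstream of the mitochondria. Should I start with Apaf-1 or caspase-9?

Check mitochondrial loss before choosing either. Limited evidence suggests that P2X7 helps load released cytochrome c into microvesicles, so your wild-type cells may have released more and exported the excess, even with low LDH.

Divide mitochondrial cytochrome c by a stable marker such as VDAC to get m. For each line, calculate L = 100 × (1 − m_treated/m_untreated). Repeat with the medium saved, and blot its vesicles to see whether vesicular and cytosolic gains explain the loss. If they do, and knockouts lose less, investigate protection at or before mitochondrial release.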